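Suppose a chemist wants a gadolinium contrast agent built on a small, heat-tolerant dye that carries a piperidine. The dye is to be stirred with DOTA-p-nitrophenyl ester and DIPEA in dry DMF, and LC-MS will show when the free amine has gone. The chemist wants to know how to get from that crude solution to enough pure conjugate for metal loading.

Going straight to HPLC can discard conjugate carrying one to three extra p-nitrophenyl groups. Search the LC-MS for product mass plus 121.02, 242.04 and 363.06. With sulfonated biaryl PD-L1 ligands, heating clears these adducts, probably by returning them to product, although it is not shown to beat immediate purification. A dye needs checking, so if adducts appear, hold two aliquots containing internal standard for 3 hours, one at room temperature and one at 70 °C. If product rises more with heat, give the batch the same treatment before concentrating and purifying it.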